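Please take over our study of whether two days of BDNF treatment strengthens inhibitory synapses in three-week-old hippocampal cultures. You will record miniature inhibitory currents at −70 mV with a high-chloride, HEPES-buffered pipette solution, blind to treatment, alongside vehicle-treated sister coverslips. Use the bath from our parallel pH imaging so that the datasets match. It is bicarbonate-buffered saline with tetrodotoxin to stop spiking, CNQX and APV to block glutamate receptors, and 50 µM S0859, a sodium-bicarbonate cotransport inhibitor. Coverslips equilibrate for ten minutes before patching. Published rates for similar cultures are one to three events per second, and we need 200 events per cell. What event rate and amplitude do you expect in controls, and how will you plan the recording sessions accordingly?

At one to three events per second, I would collect 200 events in roughly one to three minutes. High internal chloride at −70 mV should give inward currents of perhaps 30 to 60 pA. Before scheduling around those figures, I need to decide whether they carry over to this bath.

Tetrodotoxin and the glutamate blockers are standard for miniature recordings, so they should already be reflected in the published rates. Three weeks is old enough for inhibitory synapses. Blocking bicarbonate transport could shift pH and alter release, but the pipette partly buffers the recorded cell and chloride dominates the driving force, so I would expect a moderate effect from that route.

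What I am really assuming is that 50 µM S0859 leaves GABA-A receptors working, and pH imaging would never have tested this. As I know its chemistry, it is a lipophilic aromatic compound with an acidic sulfonamide group, and it is not perfectly selective. Several other anion transport inhibitors, including furosemide and niflumic acid, act on GABA-A receptors, and hydrophobic anions can inhibit them strongly. If S0859 does likewise, ten minutes of exposure would shrink events into the noise, lowering the apparent rate too. Vehicle sisters would share the block, and blinding would not stop me from reporting a false absence of a BDNF effect.

This is an inference from chemical analogy, so I cannot treat it as established. Still, at this concentration I think substantial suppression is somewhat more likely than normal currents. My working prediction is a rate well below one per second, possibly almost none, with surviving events near a detection limit of around 10 pA. Longer recordings would only sample the largest survivors.

I will spend the first session on a few spare control cells, recording without S0859, washing it in for ten minutes and then washing it out. I will plan the BDNF comparison without it, at about five minutes of recording per cell, and restore it to match the imaging only if both rate and amplitude prove unaffected.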